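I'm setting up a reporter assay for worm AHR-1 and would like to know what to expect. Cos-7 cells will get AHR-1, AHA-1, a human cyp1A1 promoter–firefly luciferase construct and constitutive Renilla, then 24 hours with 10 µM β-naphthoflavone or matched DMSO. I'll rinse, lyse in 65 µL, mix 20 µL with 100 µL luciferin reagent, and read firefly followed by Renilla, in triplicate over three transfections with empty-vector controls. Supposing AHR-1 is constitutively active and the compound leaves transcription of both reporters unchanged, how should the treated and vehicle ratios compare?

Unchanged transcription would ordinarily give equal ratios, both above empty vector. However, β-naphthoflavone directly inhibits firefly luciferase, and Renilla, an unrelated enzyme, will not correct for that. Rinsing and sixfold dilution help, but this lipophilic compound stays in cells. Retaining just 5% from a 0.5 mL well would leave roughly 0.6 µM in the reaction, plausibly enough to inhibit.

To measure the effect, spike compound into vehicle lysate and treat cells expressing constitutive firefly luciferase. Use reporter mRNA to check transcription, since inhibitors can also stabilize the enzyme. I would expect the treated ratio to fall below vehicle, by an uncertain amount, mimicking inverse agonism despite unchanged AHR-1 activity.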